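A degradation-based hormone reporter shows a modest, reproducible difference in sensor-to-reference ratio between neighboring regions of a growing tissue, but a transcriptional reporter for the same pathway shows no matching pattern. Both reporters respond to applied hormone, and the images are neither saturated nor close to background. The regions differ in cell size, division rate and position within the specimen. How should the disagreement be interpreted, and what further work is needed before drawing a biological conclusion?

Treat the ratio difference as provisional, because the reporters measure different things. A degron reports hormone perception combined with protein turnover, whereas transcription also depends on each cell's downstream machinery. Responding to applied hormone doesn't show that either resolves small endogenous differences.

My first suspicion would be division rate, which changes dilution and the mature fraction of each fluorophore, followed by depth-dependent optical bias. A matched nondegradable sensor is the best single test, since a persisting pattern points to an artifact. Compare cells at equal depth and reorient the specimen to isolate the optics.

If the control is flat, check that blocking hormone synthesis or perception reduces the contrast, and compare low-dose responses between regions. Then seek independent support from endogenous target transcripts or a direct biosensor. Only then would I propose a real difference in perception that is buffered downstream.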